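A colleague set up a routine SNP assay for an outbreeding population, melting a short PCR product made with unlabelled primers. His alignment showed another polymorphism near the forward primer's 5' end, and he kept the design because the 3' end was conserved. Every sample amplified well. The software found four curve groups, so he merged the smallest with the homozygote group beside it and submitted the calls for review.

These calls should be held. A two-allele SNP explains only three groups, and the merged samples may be heterozygotes.

Good amplification does not show that both chromosomes amplified equally. A conserved 3' end permits extension, but a 5' mismatch can still weaken binding to genomic DNA. The affected allele starts late and stays underrepresented. Fewer heteroduplexes form, the early shoulder fades, and the curve drifts toward the homozygote of the allele that matched. Merging with the nearest group would turn that drift into a wrong genotype.

Not all 5' mismatches do this, and the evidence is modest, so he should test the explanation. After repeating the fourth group to exclude pipetting errors, he should use external primers to sequence around 500 bp from one of its members, a clear heterozygote and a homozygote. Reads of the assay product would merely reproduce his primers.

If either binding site proves variable, he should retire the assay. An essential SNP can be typed by sequencing, or with a relocated primer after fresh validation.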